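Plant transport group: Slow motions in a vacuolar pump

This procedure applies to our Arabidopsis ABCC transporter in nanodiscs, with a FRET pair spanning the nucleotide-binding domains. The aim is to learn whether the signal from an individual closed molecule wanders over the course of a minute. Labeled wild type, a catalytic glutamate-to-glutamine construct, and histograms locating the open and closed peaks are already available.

1. Measure closed dwell and occupancy for both the mutant and vanadate-treated wild type before choosing either. A mostly closed mutant may still reopen as often as wild type, and those openings would be scored as wandering. Vanadate, for its part, barely closes some transporters.

2. Use 5 mM Mg-ATP and saturating substrate throughout. Add 1 mM orthovanadate to one portion of wild type, since trapping requires hydrolysis, and leave another untreated for comparison. These amounts are borrowed from MRP1 and may need adjusting.

3. Incubate until fresh fields show a steady high-FRET fraction, because no waiting time has been validated.

4. Lower the laser power and begin with 300 ms frames, so that traces outlast untreated dwells. Very short openings may go unresolved.

5. Report never-closing molecules separately, as they distort kinetics.

6. Remove the effect of dye loss with 1/τ_closed = 1/τ_observed − k_bleach, counting only permanent losses as bleaching.

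7. Require a dwell clearly beyond the untreated one and above about 90 seconds, so that half the molecules last a minute. Otherwise, analyze only the stretches between openings.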